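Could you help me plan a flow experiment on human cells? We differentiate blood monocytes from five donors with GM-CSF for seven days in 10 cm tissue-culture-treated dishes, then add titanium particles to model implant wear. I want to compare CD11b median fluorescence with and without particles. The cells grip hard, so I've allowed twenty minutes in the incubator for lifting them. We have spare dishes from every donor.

Those twenty warm minutes stand out, because your endpoint is the brightness of a surface protein. On mouse GM-CSF macrophages, Accutase at 37°C can reduce CD11b staining, most likely through digestion. Support for that is limited and human cells need separate validation, so spend your spare dishes on this pilot.

1. Rinse away medium using PBS without calcium or magnesium. Leave 4 mL of room-temperature Accutase on each dish for ten minutes on the bench. Holding to that temperature and time matters most.
2. Draw off detached cells into chilled medium with 10% serum. Lift everything else by gently scraping into chilled PBS, and merge the two.
3. Treat matched dishes with EDTA for 15 minutes on ice, then scrape.
4. Centrifuge both preparations at 300 × g for ten minutes, wash, and stain with your panel and a dead-cell dye.
5. Within equivalent live gates, compute retention as the Accutase median divided by the EDTA median. Do this with and without particles, since their losses could differ.

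If retention is lower than one by more than your replicates vary, cut the exposure or adopt EDTA. Inspect survival and subset proportions too, because enzyme-free scraping may lose particular cells.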